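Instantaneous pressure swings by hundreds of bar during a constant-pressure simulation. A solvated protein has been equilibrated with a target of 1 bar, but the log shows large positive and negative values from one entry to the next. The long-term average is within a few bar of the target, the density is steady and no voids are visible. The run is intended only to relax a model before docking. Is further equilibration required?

No, what you describe is a normally equilibrated box, and the pressure gives you no reason to run longer. Instantaneous pressure is calculated from large kinetic and virial terms that nearly cancel, and water is so incompressible that tiny volume changes produce large swings. Hundreds of bar, including negative values, are expected for a typical solvated protein. Steady density and an average within a few bar of the target are the criteria that matter.

For docking, just confirm that the backbone RMSD has levelled off and the binding site has kept a sensible shape. Then make the protein whole across the periodic boundaries, cluster the settled part of the trajectory on the binding site residues, and take the central frame of the largest cluster. If the pocket is flexible, dock into three to five cluster representatives. Avoid averaged coordinates, which distort side chains.

Briefly minimize each chosen frame before removing bulk water and ions, keeping any structural metals, cofactors or conserved waters. It is worth including the starting model in the docking too, because empty pockets often narrow during simulation.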